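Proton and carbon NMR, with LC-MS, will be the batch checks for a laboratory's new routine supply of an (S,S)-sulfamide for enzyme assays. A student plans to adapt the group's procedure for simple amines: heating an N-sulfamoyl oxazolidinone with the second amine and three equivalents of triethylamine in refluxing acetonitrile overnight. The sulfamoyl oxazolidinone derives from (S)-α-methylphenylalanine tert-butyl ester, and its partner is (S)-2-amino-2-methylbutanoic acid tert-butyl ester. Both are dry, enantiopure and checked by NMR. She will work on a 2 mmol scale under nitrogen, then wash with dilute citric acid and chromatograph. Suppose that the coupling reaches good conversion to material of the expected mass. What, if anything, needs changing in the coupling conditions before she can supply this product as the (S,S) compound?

The obvious worry is a night in hot acetonitrile with triethylamine, because ordinary NMR and LC-MS cannot establish absolute configuration and might miss a closely similar diastereomer. So let's see whether either centre has a way to invert.

Amino acid esters usually epimerize by losing the alpha proton, and an electron-withdrawing group on nitrogen can make that easier. But α-methylphenylalanine carries methyl, benzyl, ester and nitrogen at that carbon, and its partner carries methyl, ethyl, ester and nitrogen. Neither has an alpha proton, so enolization is unavailable.

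Could the coupling itself disturb them? The base can remove the sulfamoyl NH proton, allowing oxazolidinone to leave and the second amine to trap the resulting N-sulfonylamine. Whether it goes that way or by direct substitution, the bonds change at sulfur, and none to either stereocentre is broken. The sulfur has two equivalent oxygens, so it adds no new stereocentre. Scrambling by C–N ionization would need a cation next to an ester, which is not credible in mildly basic solution at about 82°C.

What does differ from the simple amines is the crowding. These partners should react more slowly, which could give side reactions more time. But we are taking good conversion as given, so there is no reason to force the conditions.

Could something else pass for the product, then? Amine exchange would give symmetrical sulfamides, but the two amino esters differ by 62 mass units, so those would sit 62 above and below the target. Attack at the oxazolidinone carbonyl would give a heavier adduct, and cyclization onto an ester would lose tert-butanol. None has the expected mass, and the NMR spectra would distinguish them too. The tert-butyl esters should survive both triethylamine and a dilute citric acid wash, and any cleavage would show in the same checks.

That leaves no plausible route from these enantiopure starting materials to another stereoisomer. The configuration follows from what she puts in, and the planned analyses only have to establish connectivity and purity, which they can do.

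Nothing in the coupling conditions needs changing. She can run it as planned and supply the purified material as the (S,S) compound once it passes the usual batch checks.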